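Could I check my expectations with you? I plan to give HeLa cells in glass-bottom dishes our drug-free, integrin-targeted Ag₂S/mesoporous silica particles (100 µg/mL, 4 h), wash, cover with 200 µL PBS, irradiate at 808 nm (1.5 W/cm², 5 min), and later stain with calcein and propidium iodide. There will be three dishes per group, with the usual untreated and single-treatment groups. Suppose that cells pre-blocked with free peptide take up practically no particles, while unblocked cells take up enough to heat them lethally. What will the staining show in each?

The pre-blocked cells should be almost all green with calcein, with only the occasional red nucleus, much like untreated cells. The unblocked cells should lose calcein staining and show red, propidium iodide-positive nuclei across the irradiated area.

My reasoning is that, with no drug aboard, killing depends on Ag₂S turning light into heat. The unblocked cells retain enough particles to heat lethally, so their membranes fail and propidium iodide enters. In the blocked dishes, the wash removes the particles and leaves practically no absorber.

I do wonder whether 1.5 W/cm² for five minutes could kill cells by itself, since that would turn the blocked dishes red too. It amounts to 450 J/cm², which sounds like a lot, but water absorbs only roughly 2% per centimetre at 808 nm. Your PBS will be a millimetre or two deep, so it takes up around 1 to 2 J/cm². That gives a rise of roughly 2 °C even if no heat escapes. Glass and unpigmented HeLa cells also absorb very little at this wavelength, and killing within minutes needs temperatures in the upper forties or beyond. The laser alone falls well short, so your laser-only dishes should stay green, as should the particle-only ones.

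I would therefore expect a living monolayer after blocking and a clear zone of death without it. If the beam is smaller than the cell layer, you will see a red patch surrounded by green cells.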